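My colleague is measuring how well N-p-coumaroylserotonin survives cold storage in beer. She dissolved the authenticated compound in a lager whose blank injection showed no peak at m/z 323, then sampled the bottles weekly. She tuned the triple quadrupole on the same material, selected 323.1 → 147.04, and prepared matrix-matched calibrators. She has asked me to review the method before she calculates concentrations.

Most analysts would tune on the standard, and that is right here. The approach fails when an unknown is named from its formula and general spectral resemblance. In beer from Fusarium culmorum-infected malt, for example, m/z 323.140 can be an isomer that gives cinnamoyl at 131.050 instead of 147.044 and carries the extra oxygen on its amine. Her analyte, however, is authentic material added to a blank beer, so its identity is already known. She should keep 323.1 → 147.04 and calculate concentrations from her calibrators.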